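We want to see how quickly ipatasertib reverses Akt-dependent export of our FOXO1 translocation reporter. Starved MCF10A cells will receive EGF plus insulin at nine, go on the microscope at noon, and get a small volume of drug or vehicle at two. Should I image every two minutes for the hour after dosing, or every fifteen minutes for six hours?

Reading an indirect sensor straight after an addition can mislead if the addition wakes other pathways that also move it. That is probably why this reporter isn't Akt-specific for about an hour after starved cells meet EGF plus insulin, when it rises transiently even under Akt inhibition.

That effect needs a fresh growth factor stimulus, however. Yours will be five hours old, and dosing supplies no new one. The transient will be long over, so the first hour after the drug lies well within the Akt-specific period.

Take the two-minute frames, since the slower schedule could miss much of the decline. Measure the fall in cytoplasmic-to-nuclear ratio against vehicle, starting from the first frame after dosing.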